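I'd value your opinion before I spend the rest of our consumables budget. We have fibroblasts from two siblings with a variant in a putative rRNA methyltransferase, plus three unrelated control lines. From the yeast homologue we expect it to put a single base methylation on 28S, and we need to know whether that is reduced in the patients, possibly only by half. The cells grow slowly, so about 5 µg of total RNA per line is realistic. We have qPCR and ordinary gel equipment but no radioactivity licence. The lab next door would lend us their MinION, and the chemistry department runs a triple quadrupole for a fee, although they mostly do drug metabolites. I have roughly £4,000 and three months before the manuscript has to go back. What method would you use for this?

I'd use nucleoside LC-MS/MS on the triple quadrupole. It can resolve a twofold change, and suits a drug metabolite lab.

Gel-purify 28S, digest 100 to 200 ng with nuclease P1 and alkaline phosphatase, and quantify against authentic standards, ideally isotope-labelled, normalising to guanosine. Run three independent cultures per line. Get a quote and pilot on control RNA first, including wild-type and knockout yeast if available.

Digestion loses position, so if 28S carries that modification elsewhere, first isolate your region by oligonucleotide protection and nuclease digestion, checking the yield.

If you expect m5C, choose bisulfite amplicon sequencing instead. For m1A or m3U, fluorescent primer extension gives cheap, site-specific confirmation or a fallback. I'd skip the MinION, since quantifying partial loss needs calibration that would eat your budget.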